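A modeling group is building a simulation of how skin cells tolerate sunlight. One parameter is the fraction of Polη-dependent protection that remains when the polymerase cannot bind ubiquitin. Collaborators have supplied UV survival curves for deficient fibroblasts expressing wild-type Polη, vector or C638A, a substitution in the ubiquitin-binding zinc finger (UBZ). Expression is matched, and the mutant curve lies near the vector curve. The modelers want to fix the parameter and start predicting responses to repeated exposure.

**1. Which measurement must come before fixing the parameter?**

They need survival data for Polη lacking the whole UBZ, made as residues 1–511 plus a C-terminal nuclear localization signal. This protein can rescue considerably even when point mutants barely accumulate on chromatin. Using C638A alone could build an exaggerated ubiquitin dependence into every prediction.

**2. What should accompany it?**

They should request a full-length mutant of PIP2, the PCNA-binding box that the truncation loses, and chromatin immunoblots for all constructs before and after UV. Comparing a full-length triple PIP mutant with a PIP1/PIP3-mutated truncation tests whether the model needs overlapping contributions from PCNA and ubiquitin binding.

**3. Which value goes into the simulation?**

If C638A is depleted from chromatin and underperforms the truncation, they should take the protection remaining as 1 − (PIP2 mutant − truncation)/(wild type − vector), using doses that leave 37% survival at comparable expression. They should vary that value in the simulation, since the truncation removes regulatory sites as well and complemented fibroblasts may not represent skin.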